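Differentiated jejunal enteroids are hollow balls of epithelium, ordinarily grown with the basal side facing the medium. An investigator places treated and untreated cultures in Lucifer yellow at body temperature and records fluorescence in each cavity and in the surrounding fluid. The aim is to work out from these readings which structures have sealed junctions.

Preload the dye, measure how well it stays, and confirm that EDTA releases it. Luminal dye changes by inward pumping, probably via BCRP, minus net escape between cells. At balance, pumping equals leakiness multiplied by the lumen's excess concentration over the bath. That excess therefore equals pumping divided by leakiness, so sealed lumens glow.

After roughly 30 minutes of loading, follow the lumen/bath ratio for 90 minutes, divided by its starting value. It should hold steady, then drop with excess EDTA. Not every laboratory sees accumulation, so verify it in healthy controls.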